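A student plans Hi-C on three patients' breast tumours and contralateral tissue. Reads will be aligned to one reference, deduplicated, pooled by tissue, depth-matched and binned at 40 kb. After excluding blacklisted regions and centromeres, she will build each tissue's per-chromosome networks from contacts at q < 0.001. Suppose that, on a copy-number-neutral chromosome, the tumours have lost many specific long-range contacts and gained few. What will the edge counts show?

The tumour network will have fewer edges than the contralateral network for that chromosome, with the deficit concentrated among long-range pairs of bins.

Each edge is a pair of 40 kb bins whose contact count exceeds the background expectation at q < 0.001. When a specific contact weakens towards background, it stops passing that threshold and its edge disappears. Many losses and few gains therefore give a net decrease, roughly the number of previously significant contacts lost minus the number gained. Short-range edges should be comparatively well preserved.

One might wonder whether the two networks simply contain different regions, since a missing bin takes all its edges with it. That would require a substantial set of bins to be measurable in one tissue and absent from the other. Here, both tissues come from the same patients and share a reference, bin size and exclusion list, so the same regions are eligible. The chromosome is copy-number neutral, so deletions have not removed tumour bins, and depth matching gives the libraries comparable overall power. A few borderline bins would not account for the loss of many specific contacts.

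The lower edge count can therefore be read as a loss of significant long-range contacts on that chromosome. The tumour network will have a lower mean degree over the same bins and will be more locally connected. Because reads were pooled, this describes the three tumours collectively.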